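Stripes coated with the guidance protein EphB1 at 10 µg/mL repel one class of embryonic mouse neurons, while a second class lies evenly across them. At five times that concentration, the second class collects on the stripes. The usual coating probably signals too weakly to stop it. More generally, conditions sufficient to reveal one population's response can conceal another's entirely.

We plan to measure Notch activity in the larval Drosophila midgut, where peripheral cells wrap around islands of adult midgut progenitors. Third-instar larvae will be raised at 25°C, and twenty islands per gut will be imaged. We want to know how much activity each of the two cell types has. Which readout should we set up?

Two populations will be judged by the same test, and whichever falls under its threshold will seem to do nothing. Peripheral cells, known to activate Notch, resemble the readily repelled neurons. The enclosed progenitors could be the overlooked class, and be wrongly recorded as silent.

This happens in the adult midgut, where Su(H)GBE-lacZ misses low stem cell activity that E(spl)mβ-lacZ detects beside much brighter enteroblasts. In larvae it remains a possibility to test. Since we want the natural level of signalling, we vary the reporter and leave the stimulus alone.

1. Stain E(spl)mβ-lacZ, Su(H)GBE-lacZ and reporter-free guts together.
2. Identify cells by position and independent markers, and measure within eroded masks to limit light from bright neighbours.
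3. Induce Notch RNAi in larval progenitors, with controls matched for temperature and reporter dosage.
4. Use mβ for both cell types if progenitor signal exceeds background and disappears with knockdown.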